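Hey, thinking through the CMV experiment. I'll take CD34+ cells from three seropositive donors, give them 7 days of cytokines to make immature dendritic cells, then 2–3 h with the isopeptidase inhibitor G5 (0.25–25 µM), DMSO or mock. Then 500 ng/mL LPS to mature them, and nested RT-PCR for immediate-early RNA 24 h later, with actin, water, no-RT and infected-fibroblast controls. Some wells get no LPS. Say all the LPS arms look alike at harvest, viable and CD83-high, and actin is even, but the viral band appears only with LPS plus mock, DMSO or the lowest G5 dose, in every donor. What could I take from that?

I'm picturing a rare latently infected cell. It spends a week becoming a dendritic cell, meets G5 for a few hours, then receives LPS. The blank no-LPS wells suggest that differentiation and handling haven't already switched on detectable immediate-early transcription, so the drug arrives before the event of interest.

Could G5 simply kill that cell or stop it maturing? It can be toxic at micromolar doses, but erasing a nested PCR band that way should take a substantial effect. Your cells are viable and CD83-high with even actin, so that explanation doesn't hold up.

I also wonder whether some wells just lack a reactivating cell, since natural latency is so sparse. But chance would scatter the blanks across treatments, whereas yours follow dose in all three donors.

Once inside, though, G5 meets many ubiquitin and SUMO isopeptidases, and it reacts with thiols. That breadth does limit how precisely I can name its target.

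I'd take this as good evidence that G5, above the lowest dose, suppresses LPS-induced immediate-early expression from naturally latent CMV without grossly blocking maturation. It supports a need for isopeptidase activity early in reactivation. It doesn't identify a particular viral or host enzyme, and a missing band means RNA below detection.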